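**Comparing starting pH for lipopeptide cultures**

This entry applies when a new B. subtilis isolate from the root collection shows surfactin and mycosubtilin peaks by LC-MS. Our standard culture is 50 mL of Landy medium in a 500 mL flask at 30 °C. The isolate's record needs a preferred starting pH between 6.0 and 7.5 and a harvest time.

Each titer reflects the culture's pH history, its age and the buffer added to restrain Landy medium's large pH swings.

1. Buffer with 100 mM MOPS only (20.9 g/L free acid). MES drifts slightly less, but at 100 mM it can reduce mycosubtilin about sixfold and also suppress surfactin. Blends risk the same.
2. Set pH at 30 °C and filter-sterilize. Include pH 6.5, a promising start, and unbuffered flasks, which help expose suppression.
3. Watch pH 6.0 closely, because capacity there is only about 13 mM per unit. Holding it requires a controlled reactor.
4. Track pH, biomass and both products every 12 hours until at least hour 72, continuing while titers rise. Surfactin may climb late, and mycosubtilin may fade.
5. Compare any alternative buffer with MOPS at equal starting pH for each isolate, since the evidence covers little strain diversity. Resolve differences under pH control, with and without that buffer.
6. Enter pH and harvest time jointly, using titer, specific productivity and product ratio. Review the pH curves, because starting values do not persist.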